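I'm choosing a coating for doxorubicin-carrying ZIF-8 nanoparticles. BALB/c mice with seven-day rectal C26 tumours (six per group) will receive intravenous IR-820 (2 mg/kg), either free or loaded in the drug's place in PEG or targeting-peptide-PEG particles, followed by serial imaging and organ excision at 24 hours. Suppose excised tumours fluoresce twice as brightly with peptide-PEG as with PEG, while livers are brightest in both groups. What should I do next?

Let's start with what the camera sees, which is IR-820 fluorescence, whether or not the dye is still inside a particle. Packed dye can be quenched, while released dye binds albumin, brightens and can reach tumours by itself. If the peptide did nothing, we would therefore still expect glowing tumours and bright livers, but similar signals with both coatings. Our free-dye group shows what unpackaged dye achieves.

Could substituting dye for doxorubicin give us the wrong ranking? The two cargoes differ in charge and release, so we cannot convert brightness into drug dose. However, both formulations share the ZIF-8 core, PEG and dye, so much of that mismatch is common to them. The peptide would have to alter leakage or quenching enough to double the signal without improving delivery. With comparable loading and particle size, that is less likely than better tumour retention.

The bright livers are expected, because the liver clears both nanoparticles and this dye. They don't undermine the comparison between tumours, and excision removes overlying liver signal from that measurement.

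We should take peptide-PEG forward as the leading coating. Next we load it with doxorubicin, check size, loading and release, and compare it with PEG particles and free doxorubicin at equal drug doses, alongside vehicle, for tumour response and toxicity. Measuring extracted doxorubicin in tumour, liver and heart in that study will tell us how much of the twofold fluorescence advantage carries over to the drug.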